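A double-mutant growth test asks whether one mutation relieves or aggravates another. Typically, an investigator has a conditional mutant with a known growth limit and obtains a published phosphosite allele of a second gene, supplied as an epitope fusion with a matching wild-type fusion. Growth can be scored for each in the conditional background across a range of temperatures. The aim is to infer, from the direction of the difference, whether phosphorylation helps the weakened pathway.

Rebuild the allele with only its intended substitutions before crossing. The reason follows from what contributes to growth.

In the conditional background, write log growth as B for the untagged wild-type protein. Let the substitutions add M, the tag add T, and their combination add a further X. The tagged wild type gives B + T, and the tagged mutant gives B + T + M + X. Subtracting leaves M + X. The control removes T but leaves X untouched, however many replicates you run. If X opposes M and is larger, the sign reverses. The untagged pair gives M directly.

Therefore, amplify the substitutions without the tag, transfer them scarlessly to the native locus, and sequence the whole gene through its stop codon. Cross, then compare several independent doubles with single-mutant siblings on both sides of the growth limit.

This algebra does not say how often X is large, and the evidence concerns one yeast allele and is partly unpublished. To estimate X yourself, measure all four versions and subtract the untagged difference from the tagged difference.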